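Why do reassuring checks pass failed samples? In my reading on frozen proteins, a little soap-like additive keeps light scattering steady after thawing, yet rescues almost nothing. It only stops existing clumps from growing. Spinning the sample and measuring what stays dissolved reveals the loss.

Fine channels cast in a water-softening polymer also pass inspection, matching their mould well. They then lose much of their depth in soaking and sealing, so they must be judged afterwards. Each check asks less than the real job does.

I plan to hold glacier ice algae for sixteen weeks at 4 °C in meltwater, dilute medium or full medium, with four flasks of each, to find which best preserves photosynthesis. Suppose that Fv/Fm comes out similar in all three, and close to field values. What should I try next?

My ratio is an undemanding test too, since it is taken after darkness and asks for no sustained work. It corresponds to the steady trace or the unsealed channel, and electron flow to the soluble protein or finished device. I might declare three media equally good when none preserves activity.

After long incubation, these algae can keep Fv/Fm around 0.5 while electron transport is undetectable. So my next measurement is a rapid light curve on every flask, in nine 20-second steps reaching saturation for fresh cells. I'll compare maximum transport rates only where there's a measurable response. Until then, I can report persistent variable fluorescence and nothing about activity.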